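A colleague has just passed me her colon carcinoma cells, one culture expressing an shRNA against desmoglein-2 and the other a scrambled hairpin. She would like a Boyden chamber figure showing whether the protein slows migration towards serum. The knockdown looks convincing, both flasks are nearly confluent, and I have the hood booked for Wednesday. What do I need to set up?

Above all, I must let the cells reconnect on the filter before offering serum. Newly dispersed or isolated controls have no desmosomes tying them together, so they could keep pace with the knockdown even if desmoglein-2 normally restrains them.

On Wednesday evening I'll put 40,000 cells on each 6.5 mm filter, with serum-free medium above and below. Twelve hours later I'll shift the chambers into 10% serum. I don't know whether this line rebuilds desmosomes while starving, so I'll stain an extra control filter for desmoglein-2 at cell borders before trusting the counts.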